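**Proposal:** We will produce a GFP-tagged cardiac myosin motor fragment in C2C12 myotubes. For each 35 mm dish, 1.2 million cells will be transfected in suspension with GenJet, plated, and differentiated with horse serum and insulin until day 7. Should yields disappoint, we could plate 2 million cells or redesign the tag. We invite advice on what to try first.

**Review:** Both fallbacks retain a harsh manipulation placed just before the cells have to perform. Cells recovering from injury or foreign material commonly fall short of their real capacity. Pancreatic slices, for example, secrete less insulin on glucose stimulation when freshly cut, probably because of temporary stress, and so understate the donor's function.

Your equivalent of cutting is detachment and exposure to concentrated polymer, which probably interferes with fusion. Expect rounded cells and scattered, dim myotubes. You could spend weeks rebuilding a sound construct, and raising the cell number does not help.

I would replace the suspension method now, since it impairs differentiation and produces little protein. Transfecting mature myotubes also fails, so use attached myoblasts. Seed 300,000 per dish and allow roughly 36 hours to reach 95% confluence. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes. Replace the medium with a separate 200 µL of serum-free DMEM so that the cells stay just covered, then drip in the complexes. After 20 minutes at 37°C, add 2 mL warm growth medium. Rinse and apply differentiation medium about 3.5 hours later.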